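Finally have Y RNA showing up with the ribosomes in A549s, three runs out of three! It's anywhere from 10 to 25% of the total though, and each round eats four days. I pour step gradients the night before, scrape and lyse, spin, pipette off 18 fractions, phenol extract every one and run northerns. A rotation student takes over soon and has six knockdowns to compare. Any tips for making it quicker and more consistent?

I'd replace the gradient with a sucrose cushion and compare pellet with supernatant by RT-qPCR. Six knockdowns plus a control then become 14 samples and about two days' work.

1. Standardize the harvest, a likely source of your spread. Use 70% confluent cells, feed two hours beforehand, and lyse on ice with 100 µg/mL cycloheximide, 100 mM KCl, 5 mM magnesium and RNase inhibitor, or keep your proven buffer.
2. Layer cleared lysate over 1 M sucrose in matching buffer and spin for about an hour at 100,000 rpm in a TLA-100.3 or equivalent at 4°C.
3. Add equal spike-in RNA to pellet and supernatant, then extract with TRIzol LS or columns that retain small RNAs.
4. Measure Y RNA, 18S and the spike. Save some input too, since knockdowns may change total Y RNA.
5. Run three biological replicates, each with its own control, and compare within runs.

Before handing over, check one lysate against your northern, since qPCR can miss Y RNA fragments. Cushions also pellet other large particles, so confirm hits on gradients, with an EDTA control to see whether Y RNA shifts with the ribosomes.

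If you need to distinguish subunits from polysomes throughout, keep the gradients but pool into four or five samples. You can pour a batch, freeze them at −80°C and thaw overnight in the cold room.

If the spread persists, some Y RNA may be falling off during lysis or the spin. To check, compare gradients from cells fixed with 0, 0.5, 1 and 2% formaldehyde for 10 minutes at room temperature. Quench with glycine, sonicate to lyse and reverse the crosslinks before extraction.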